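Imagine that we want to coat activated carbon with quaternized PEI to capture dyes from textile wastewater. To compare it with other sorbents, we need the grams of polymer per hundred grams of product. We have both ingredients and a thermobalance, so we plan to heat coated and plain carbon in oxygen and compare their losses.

Remember that your support can burn too. On oxidized multi-walled nanotubes in oxygen, this coating gives losses below 400 °C far beyond the nitrogen-based polymer content and bare-tube loss combined, likely because tube carbon joins in. Whether activated carbon does likewise isn't established, so don't count on the subtraction. Wash away free polymer, dry the product, and measure percent nitrogen in product, plain carbon and the exact polymer used. Divide product minus carbon by polymer minus carbon, and multiply by a hundred. Quote that estimate, and let the heating curve simply indicate a coating.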